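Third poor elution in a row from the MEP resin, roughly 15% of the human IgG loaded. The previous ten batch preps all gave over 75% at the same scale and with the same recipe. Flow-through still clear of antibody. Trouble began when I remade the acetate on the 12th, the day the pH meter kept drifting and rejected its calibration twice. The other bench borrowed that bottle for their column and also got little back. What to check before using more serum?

Check the acetate first, because its pH is almost certainly too high. MEP releases IgG when the ligand becomes positively charged, which needs about pH 4, and elution falls away towards pH 5 and above. The failed calibration and the other bench's result both point to that bottle.

1. Measure the suspect buffer on a different meter, calibrated with fresh pH 4 and 7 standards. Narrow-range paper will also reveal a large error. If the pH is right, check the weights and dilution, since weak buffer may fail to acidify the resin.

2. Remake it either way, to your usual recipe or as 50 mM sodium acetate, pH 4.0. Without a reliable meter, about 41 mM acetic acid plus 9 mM sodium acetate will get you close.

3. Re-elute the used resin before cleaning it, as the missing IgG is probably still bound. Use three or four rounds of two resin volumes, mixing for five minutes each. Check that the eluate itself reaches about pH 4, read A280, and neutralise promptly with 1 M Tris. Getting antibody back confirms the diagnosis without spending any serum.

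4. If little comes off, try 50 mM citrate at pH 3. If that fails too, boil a little resin in SDS sample buffer and run a gel. Strong heavy and light chains mean the IgG is stuck, so clean with 0.5 to 1 M NaOH for 30 to 60 minutes and re-equilibrate, or use fresh resin.

Run one small prep before returning to full scale, and check rescued antibody for activity and aggregation before pooling it. Tell the other bench that theirs may be recoverable too, and recheck any other buffers adjusted on that meter since the 12th.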